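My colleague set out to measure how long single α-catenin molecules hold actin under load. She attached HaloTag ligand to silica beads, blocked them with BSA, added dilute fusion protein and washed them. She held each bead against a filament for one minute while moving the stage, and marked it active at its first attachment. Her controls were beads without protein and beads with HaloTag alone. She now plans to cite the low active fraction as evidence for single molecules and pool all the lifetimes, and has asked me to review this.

The main weakness is that one attachment earns a bead its place. Despite covalent chemistry and good blocking, beads can bind once and never again, probably because load tears adsorbed α-catenin off the BSA. Neither control contains an actin-binding domain, so neither could show this. These beads inflate the active fraction even when they contribute few events, and their lifetimes may run short because anchor and bond failure rates add.

She should first prepare a parallel batch with only the ligand left out, giving it the same blocking, full fusion protein, washes and assay. The protein-free control should stay. Support for this precaution is qualitative and comes from one protein, so her mocks must tell her how common the artifact is.

Next, she should call a bead active only after two separate loaded events, tightening the washes or cutoff if mocks pass. Beads with one event stay in the total and get their own tally, but supply no lifetimes.

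One minute may then be too brief. At the event rate k of repeating beads, a search of length T misses a real molecule with probability exp(−kT)(1 + kT). At two events per minute, she would lose about 40% in one minute and under 2% in three. Filament contact needs verifying throughout.

She should then titrate to an active fraction f around 0.1. Occupancy is λ = −ln(1 − f), and 1 − λexp(−λ)/f predicts several molecules on about 5% of active beads. Adding back the one-event beads gives a conservative second estimate.

Lifetimes should come from beads showing exclusively single-step release over tens of events. Multistep beads count toward f, and their share, which can reach 30%, should be compared with the prediction.

Finally, mocks should almost never pass, more protein should give more activity, and beads should agree on lifetime. None of this proves a monomer, and the repeat requirement would not apply if pulling permanently altered the protein or rebinding were unobservably slow.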